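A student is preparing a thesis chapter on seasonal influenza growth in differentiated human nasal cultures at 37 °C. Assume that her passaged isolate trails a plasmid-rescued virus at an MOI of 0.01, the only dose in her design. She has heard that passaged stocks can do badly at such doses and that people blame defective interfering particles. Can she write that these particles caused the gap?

**1. What is she entitled to say now?**

She can say that the isolate trailed at 0.01, but she cannot state that cause. In this system a passaged isolate can lag at 0.01 and 0.1 and still match a rescued virus at 0.001. Its curves flatten with increasing dose, whereas the rescued virus attains much the same titers. Where that pattern appears, the odds favor something in the stock, and defective particles are the front-runner, ahead of other antiviral triggers in the preparation or a genetic difference that acts only at higher doses. These particles do not register in infectivity titers, compete with intact virus and can elicit interferon. With one dose, however, she does not yet know that she has the pattern.

**2. How does she find out whether she has it?**

She counts the cells per insert and multiplies by 0.001, 0.01 and 0.1. A count of 300,000, for example, would call for 300, 3,000 and 30,000 TCID50. She infects three inserts per virus at each level and treats the lowest as the main strain comparison. She then lays each virus's curves over one another to look for flattening. A gap that closes at 0.001 is dose dependent, although that finding does not identify its source.

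**3. What would justify a statement about cause?**

She needs a second stock of the isolate, prepared independently and matched in sequence. She runs both at 0.001 and 0.01, with three inserts apiece. If hers lags only at 0.01, she can attribute the deficit to her stock, and should replace it or continue at 0.001. If they agree at both doses and neither flattens, 0.01 is a suitable dose for her comparison. To name defective particles specifically, she must also assay defective genomes. For the present, she should write that the isolate reached lower titers at 0.01, leave out the causal claim, and run the three doses.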